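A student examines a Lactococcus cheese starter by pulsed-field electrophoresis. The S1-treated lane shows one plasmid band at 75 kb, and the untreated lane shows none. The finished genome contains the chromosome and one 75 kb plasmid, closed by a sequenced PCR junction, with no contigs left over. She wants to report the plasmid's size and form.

1. Read the untreated lane first. What are you looking for?

Look for a band matching the S1 band. When one exists, a circle released from the well can hide beneath a plasmid that was already migrating.

2. Could that be happening here?

No. Her untreated lane has no plasmid band, so the usual reading holds: S1 opened a retained circle.

3. What should she report?

She should report one circular 75 kb plasmid. Two similar circles could share an S1 band, but her validated assembly supports just one.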